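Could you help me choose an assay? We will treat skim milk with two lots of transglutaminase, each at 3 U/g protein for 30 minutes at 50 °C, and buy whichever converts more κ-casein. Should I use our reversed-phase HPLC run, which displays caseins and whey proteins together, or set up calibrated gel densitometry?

You would be assigning peaks by position in a reaction mixture, where coinciding species get counted as one. In mouse spinal cord spectra, for instance, the peak conventionally called myo-inositol is probably mostly glycine.

In treated milk, whey peaks can swell even as their monomers are lost, probably because cross-linked products emerge with them. That may well happen in your runs. To mislead you, though, whey areas would have to enter your decision, and yours rests on casein conversion, which HPLC still follows usefully.

Use the HPLC. Divide each lot's κ-casein area by that of an identically heated, enzyme-free control, and buy the lot leaving less, provided the difference exceeds replicate scatter.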